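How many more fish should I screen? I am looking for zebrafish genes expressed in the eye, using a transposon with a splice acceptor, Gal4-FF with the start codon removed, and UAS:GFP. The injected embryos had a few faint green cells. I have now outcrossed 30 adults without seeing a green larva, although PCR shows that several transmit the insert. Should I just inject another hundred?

A larva turns green only when a trapped gene makes enough active Gal4 fusion to switch on UAS. You get endogenous amounts of an attenuated activator with another protein attached, which probably leaves real traps invisible. Another hundred fish may fare no better.

Zero from N founders puts the 95% upper limit near 3/N, or 0.1 lines per founder for you. A Gal4-VP16 trap should give roughly 0.15 when bright embryos are selected.

Rebuild with Gal4-VP16. People avoid it because overexpression is toxic, but obvious harm has not emerged with these fusions. The case against FF rests on one backbone, so verify it cheaply. Inject old and new plasmids at about 25 pg, each with and without 25 pg of transposase mRNA. On day three, hold the camera settings constant. You want dark controls, fluorescent cells in almost all transposase recipients, and 20–30% glowing strongly or widely. Abandon FF if it is fainter.

Raise that top fraction, budget seven founders per line, and cross to a red UAS tester. Genuine traps show both colors.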